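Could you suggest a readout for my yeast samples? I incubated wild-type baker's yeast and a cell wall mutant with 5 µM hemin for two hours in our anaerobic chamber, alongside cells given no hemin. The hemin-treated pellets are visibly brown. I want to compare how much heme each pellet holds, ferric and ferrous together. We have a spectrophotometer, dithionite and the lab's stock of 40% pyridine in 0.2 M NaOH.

You want both oxidation states counted together, so your stock reagent is fine. On intact yeast, 40% pyridine inflates the ferrous signal, probably by releasing cellular reductants. Measuring reduction would therefore require a brief 10% wash, with more pyridine added only after removing the cells. You will be reducing everything deliberately anyway.

Mix resuspended cells with an equal volume of stock, clarify, add dithionite and scan. For a 1 cm path, heme in µM equals 1000 × baseline-corrected A557 / 34.7. Correct for dilution, subtract the no-hemin controls and normalize to cell number.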